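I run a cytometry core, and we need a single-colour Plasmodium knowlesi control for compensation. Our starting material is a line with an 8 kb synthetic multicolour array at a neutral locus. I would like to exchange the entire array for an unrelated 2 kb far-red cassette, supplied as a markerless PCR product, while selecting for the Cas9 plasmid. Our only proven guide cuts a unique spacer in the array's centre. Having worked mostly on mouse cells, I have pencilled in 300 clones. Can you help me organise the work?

You will probably need only about a dozen clones, as long as the donor has homology arms of 800 bp or more.

Your arms must match the genome outside the array, about 4 kb from the break on either side. In mouse cells, end joining would reseal many such breaks and leave abundant unwanted survivors. Plasmodium has no canonical end joining, which probably explains why distant arms still work well: most cut parasites that fail to copy the donor disappear. Even at 5 kb, you can plan on about half the population being edited with 800 bp arms. Halving the arms can cost roughly three quarters of that yield, so put your effort into their length before looking for more guides.

First, amplify at least 800 bp from each genomic flank. Attach one arm to the cassette and then the other, using nested primers. The product will be around 3.6 kb. If later additions take it beyond about 6 kb, build it as a plasmid.

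Next, transfect it with your proven guide and apply the normal selection. Reserve two to three weeks for the culture to reach 1% parasitaemia. A slow return does not itself mean poor editing.

Then measure the fraction of parasites that are far-red, and call it p. Wait for recovery, because unintegrated DNA can give an early signal. Do this even if junction PCR is positive, since a band can come from very few cells. My estimate has little support across different loci, and this count is your check on it.

Finally, isolate at least ln(0.05)/ln(1 − p) clones for a 95% chance of a hit. That means five at 50% or twenty at 14%, plus spares. Bank a clone only after confirming both junctions and loss of the array, because lingering parental parasites would spoil your compensation.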